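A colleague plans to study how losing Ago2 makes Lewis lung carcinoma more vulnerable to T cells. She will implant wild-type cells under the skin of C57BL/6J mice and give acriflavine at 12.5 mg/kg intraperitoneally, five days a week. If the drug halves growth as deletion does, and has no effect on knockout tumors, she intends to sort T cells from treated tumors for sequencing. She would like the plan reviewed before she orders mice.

The sequencing could describe the wrong biology. In this model, acriflavine matches deletion on growth and passes the knockout control, yet it roughly halves tumor leukocytes, while deletion roughly triples them. The drug also keeps working without T and B cells, which the knockout's benefit requires. How it slows growth is unsettled.

Because results differ between labs, she should make two comparisons in her own mice first. One is to count CD45+ cells per milligram in vehicle-treated, drug-treated and knockout tumors. She should harvest all three groups together around treatment day five, and another set about 17 days after implantation. The other is to compare growth with drug versus vehicle, and knockout versus wild type, in both normal and Rag2-deficient hosts.

She can sequence treated tumors in place of knockouts if the drug moves leukocytes in the same direction as deletion and shares its need for adaptive immunity. If either comparison disagrees, she should sort her T cells from knockout tumors and their wild-type controls.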